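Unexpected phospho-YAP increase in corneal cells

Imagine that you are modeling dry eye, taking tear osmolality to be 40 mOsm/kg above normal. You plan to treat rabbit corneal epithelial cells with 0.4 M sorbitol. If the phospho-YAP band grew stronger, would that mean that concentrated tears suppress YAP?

That reading would reflect ten times the intended rise. Although 0.4 M sorbitol boosts YAP phosphorylation in HEK293T cells, 0.1 M, comparable to the shift in regenerating mouse colon, cuts it through OXSR1 in HeLa cells within 20 minutes. The picture varies by lab, and its extension to cornea is unproven. Add about 1 mM sorbitol per mOsm/kg of increase. Start again at 40 mM for 20 minutes, with untreated controls at equal density and serum, and judge the direction from the phosphorylated-to-total YAP ratio together with CTGF transcripts.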